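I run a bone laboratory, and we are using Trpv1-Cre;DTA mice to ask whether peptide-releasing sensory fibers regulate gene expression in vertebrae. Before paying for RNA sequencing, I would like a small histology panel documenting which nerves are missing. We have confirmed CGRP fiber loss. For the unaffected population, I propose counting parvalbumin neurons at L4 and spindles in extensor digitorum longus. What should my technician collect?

That panel could declare proprioceptors unaffected while the muscles pulling on your vertebrae have lost sensory feedback. Proprioceptors for back and limb are molecularly distinct, and prenatal Trpv1 expression exposes some of the back group to your ablation. A bone difference might then reflect altered loading, although that consequence is unproven.

Have your technician take three more tissues from mutants and littermates.

1. Take erector spinae, the most relevant to your question. Label VGLUT1 and neurofilament, and count innervated spindles and tendon organs in equivalent regions. Record totals, since a spindle that never developed cannot be scored as denervated.
2. Take T6-T9 ganglia in their own tubes, and count neurons expressing parvalbumin and Runx3. Back-type cells are about six times as well represented there as at L4.
3. Take thoracic and lumbar cord. Count VGLUT1 terminals on ChAT-positive neurons, keeping median and lateral motor columns separate.

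Fewer back endings and median column terminals, with normal limb values, would indicate selective loss. Your sequencing would then describe bone from mice missing two kinds of sensory input.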